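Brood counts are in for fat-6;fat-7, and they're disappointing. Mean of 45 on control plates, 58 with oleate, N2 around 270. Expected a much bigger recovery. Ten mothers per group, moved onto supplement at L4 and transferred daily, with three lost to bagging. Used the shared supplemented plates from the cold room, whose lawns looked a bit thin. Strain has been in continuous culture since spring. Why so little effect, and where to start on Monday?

The likeliest explanation is that the oleate came too late, on plates that delivered too little. With so few mothers, 45 versus 58 may be no effect at all, though even a good rescue may fall short of N2.

1. Start supplementation at hatching, or a generation earlier, because much of germline development has already happened by L4.
2. Replace the shared plates. Oleate oxidises in storage, and thin lawns limit both food and lipid intake. On Monday, pour fresh 0.3 mM sodium oleate plates with 0.1% Tergitol, plus Tergitol-only controls. Keep them dark and seed with concentrated OP50.
3. Thaw an early stock the same day and confirm both alleles. Months of culture can select modifiers, though the low control brood makes this less likely.

Once the lawns are ready, compare vehicle, fresh oleate from eggs, fresh oleate from L4 and shared plates from L4, which separates timing from plate quality. Use 15 to 20 mothers each at 20°C, picked by stage, with N2 alongside. Record bagged animals separately with their counts up to death, since dropping them can bias the mean.

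If fresh plates from hatching still do little, repeat with the thawed strain, try 0.1 to 0.8 mM and check oleate uptake by GC.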